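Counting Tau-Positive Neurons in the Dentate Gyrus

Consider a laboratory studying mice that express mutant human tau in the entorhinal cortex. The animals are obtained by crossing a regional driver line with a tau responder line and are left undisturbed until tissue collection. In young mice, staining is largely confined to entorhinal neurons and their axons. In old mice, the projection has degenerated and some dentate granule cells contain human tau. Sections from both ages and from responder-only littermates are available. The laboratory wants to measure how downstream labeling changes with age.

The way a transgene was delivered determines which controls are needed. When an adeno-associated virus supplies a protein that kills the projection, particles escaping from dying terminals may transduce the target cells and imitate protein spread. A harmless reporter vector cannot exclude this, because it leaves the axons intact. These mice, however, inherited their transgene. Their terminals hold no vector, and a conventional count is appropriate.

Sample sections at regular intervals from a random start, and code the slides to conceal age and genotype. Stain with a human-specific tau antibody and a neuronal marker. Use confocal stacks to distinguish labeled cell bodies from passing fibers, and set the positivity threshold against age-matched responder-only tissue. For each mouse, calculate 100 times the number of positive granule cells divided by the number examined, then compare ages with the animal as the unit.

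As with any regional driver, check for transgene RNA in the target cells, because expression can be leaky. Human tau in cells lacking that RNA supports transfer of the protein.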